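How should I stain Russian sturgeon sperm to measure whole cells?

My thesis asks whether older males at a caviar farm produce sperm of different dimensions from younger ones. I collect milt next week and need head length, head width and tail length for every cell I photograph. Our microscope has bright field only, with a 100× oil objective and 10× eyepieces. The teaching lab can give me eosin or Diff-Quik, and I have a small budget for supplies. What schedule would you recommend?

The usual choice is Diff-Quik, left on until tails appear, but it swells Russian sturgeon sperm heads even when they have been fixed. By the time you see a faint tail, the head is distorted. Cutting the dips to a few seconds saves the head and all but loses the tail. Your eosin has a similar drawback, and treating both age groups alike would still leave you with inflated sizes.

Spend the money on Spermac. Give smears 5 minutes in its fixative, followed by 15 minutes of air-drying at 37 °C. Then use A, B and C for 1 minute each, rinsing in tap water every time. Dry, photograph at 1000× and measure around 30 cells per fish, noting any with acrosomal filaments separately.

Try a couple of slides first, since the recipe has not been widely validated. You want narrow heads about 8 µm long including the acrosome, and tails of 50 µm or slightly more including the midpiece. Rounded heads suggest swelling, and very short tails suggest that the tips have not stained.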